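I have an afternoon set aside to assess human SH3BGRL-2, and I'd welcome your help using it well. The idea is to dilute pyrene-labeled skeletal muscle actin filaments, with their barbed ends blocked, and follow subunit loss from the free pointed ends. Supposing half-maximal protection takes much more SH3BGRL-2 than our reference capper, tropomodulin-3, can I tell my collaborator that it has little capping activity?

That conclusion needs a growth measurement. Its relatives SH3BGRL and SH3BGRL-3 block pointed-end growth of purified skeletal muscle actin about 100 to 250 times more potently than they slow loss, unlike tropomodulin-3. Whether SH3BGRL-2 shares this is unsettled, but if so, you would badly undersell it.

Incubate it with seeds of 0.8 µM filamentous actin and 8 nM capping protein. Use final doses of zero, 1%, 10% and 100% of its half-maximal protective dose, alongside a 0.2 µM tropomodulin-3 control. Add 2 µM monomers (8% pyrene-labeled) in polymerization buffer and compare initial fluorescence slopes. If low doses inhibit strongly, titrate both proteins in both assays and report each midpoint.

*"How much can I trust that test, and what if I see no slowing?"*

It can miss inhibition, so a negative needs following up. If tropomodulin-3 also fails, check the barbed-end block. If only SH3BGRL-2 fails, look under the microscope for newly started filaments, whose growth could conceal capping. If there are no extras, tell your collaborator it is weak in both assays.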